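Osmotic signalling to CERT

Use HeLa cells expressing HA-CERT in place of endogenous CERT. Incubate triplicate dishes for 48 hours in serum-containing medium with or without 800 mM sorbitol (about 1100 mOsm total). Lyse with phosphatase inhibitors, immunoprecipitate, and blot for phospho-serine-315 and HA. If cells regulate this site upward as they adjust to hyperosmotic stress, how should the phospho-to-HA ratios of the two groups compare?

The comparison depends on the cells being alive and adjusting when they are lysed. Within minutes of meeting about 1100 mOsm, a HeLa cell loses much of its water. Its cytoplasm becomes crowded, ionic strength rises, translation and membrane traffic stall, and stress kinases switch on. During the first hour most cells should remain intact, so phosphorylation at that stage could well be regulated, and death is unlikely to dominate.

The exposure here, however, lasts 48 hours. Lasting adaptation requires new transporters and enzymes to accumulate compatible osmolytes, and the protein synthesis needed to make them is strongly inhibited. HeLa cells can adjust to roughly 500 to 600 mOsm, but an abrupt step to nearly four times normal osmolarity is far beyond that. Over the next several hours, mitochondria are damaged, caspases activate, and cells round up and detach. Serum will not prevent this. By two days nearly all should be dead, while the controls have continued growing.

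Removing the medium then discards most of the treated material. Any remaining CERT will have been exposed to proteases and phosphatases in ATP-depleted cells, which inhibitors added at lysis cannot undo. Normalising to HA corrects for lower recovery, but cannot make debris or rare survivors representative of adapting cells.

The expected higher ratio therefore cannot be obtained meaningfully from this protocol. The treated dishes will most likely give little or no HA-CERT and a phospho signal near background, leaving an undefined or erratic ratio. Instead, harvest at about 15, 30 and 60 minutes, checking viability and recovery after sorbitol washout. Upward regulation should then appear as a higher phospho-to-HA ratio than in controls. To study adaptation over 48 hours, use roughly 100 to 200 mM sorbitol and confirm that the cells remain attached and viable.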